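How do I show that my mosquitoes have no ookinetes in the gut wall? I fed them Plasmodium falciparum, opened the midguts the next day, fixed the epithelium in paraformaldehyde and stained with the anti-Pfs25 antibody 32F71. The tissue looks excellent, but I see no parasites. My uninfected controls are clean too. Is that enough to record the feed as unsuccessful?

Best answer: No. 32F71 apparently fails to recognise paraformaldehyde-fixed ookinetes, so heavily infected guts can look empty. Uninfected controls are blank whether the stain works or not. The evidence is limited, so split known positive bloodmeal material and stain it with and without your fixation. Locate invading ookinetes in Giemsa-stained serial sections, or with a separately validated stain. Keep 32F71 for acetone-fixed bloodmeal smears or for early oocysts on unfixed whole guts at 56–62 hours. Before writing off the feed, check the remaining mosquitoes for oocysts on day 10.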